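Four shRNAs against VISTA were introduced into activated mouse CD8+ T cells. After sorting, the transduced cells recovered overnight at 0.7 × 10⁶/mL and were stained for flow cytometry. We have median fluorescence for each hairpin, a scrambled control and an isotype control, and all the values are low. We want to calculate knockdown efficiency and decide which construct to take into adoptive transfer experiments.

Fluorescence is background, B, plus VISTA signal. With hairpin reading H and scrambled reading S, knockdown is therefore 1 − (H − B)/(S − B).

Below roughly 3 × 10⁶/mL, these cells lose surface VISTA within a day, whichever hairpin they carry. The dilute recovery thus pushes S − B toward zero, and the ranking becomes noise.

Preserving that denominator requires N/V ≥ 3 × 10⁶ for N live cells in V mL, so V ≤ N/(3 × 10⁶). Repeat with every group equally dense. Because this threshold is provisional, confirm that scrambled cells stain clearly before choosing a construct.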